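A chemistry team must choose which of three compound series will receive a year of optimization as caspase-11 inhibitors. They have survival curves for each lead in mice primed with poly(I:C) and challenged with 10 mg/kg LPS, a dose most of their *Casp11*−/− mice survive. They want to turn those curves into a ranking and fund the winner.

Priming supplies caspase-11, but death at moderate doses can require TLR4 as well. When death requires both, blocking either rescues, so rescue cannot identify the target. A valid ranking therefore needs a challenge that kills without TLR4.

Find the lowest dose that reliably brings primed *Tlr4*−/− mice to humane endpoints, confirming that *Casp11*−/− mice still fare better. Pilot around 25 mg/kg in PBS, a figure from just one colony, and accept that only about a quarter of *Casp11*−/− mice may survive. Then rank the leads by protection over vehicle in *Tlr4*−/− mice.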